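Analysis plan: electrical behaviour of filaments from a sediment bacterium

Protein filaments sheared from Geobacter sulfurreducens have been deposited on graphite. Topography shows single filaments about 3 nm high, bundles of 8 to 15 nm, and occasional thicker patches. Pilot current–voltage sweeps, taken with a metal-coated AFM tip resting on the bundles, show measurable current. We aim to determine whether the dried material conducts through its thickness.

Current will be attributed to the filaments only above a height cutoff measured on our instrument. Exceeding tunnelling distance is insufficient, since tip–substrate leakage can make insulators appear conductive at heights up to around 20 nm, reproducibly and after drying. Reports disagree on its reach, which is only a few nanometres on some setups, so the cutoff cannot be borrowed.

**Controls.** Insulating vaterite and conducting gold particles will be deposited on graphite, covering the heights of filaments, bundles and patches. All specimens will be vacuum-dried overnight and measured under dry nitrogen with one tip type and fixed settings. About 100 sweeps on bare graphite will define the highest measurable conductance.

**Acquisition.** Targets will be located in non-contact mode, with the tip raised between points. Each sweep will be assigned h = z(tip in contact) − z(substrate). Filament diameter will not be used, because the actual gap can be much smaller.

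**Primary analysis.** We will fit G = dI/dV near zero bias and overlay G against h for the sample and both controls. The cutoff is the height above which vaterite is at noise level and gold remains high. Sample slopes clearly exceeding the noise in that range will count as conduction. Persistent vaterite current at large heights will prompt a check for adsorbed water or contamination.

**Contingency.** If filaments and bundles lie below the cutoff, we will measure thicker patches that appear smooth and continuous in topography. Loose tangles will be excluded, as poor internal contacts can produce false negatives.

**Reporting.** Current below the cutoff will be described as observed but indistinguishable from leakage, establishing neither conduction nor insulation. Conducting patches will be treated as support, short of proof, for conduction in single filaments. We will infer no absolute conductivity or carrier type, and will not apply this cutoff to lateral measurements on insulating supports.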